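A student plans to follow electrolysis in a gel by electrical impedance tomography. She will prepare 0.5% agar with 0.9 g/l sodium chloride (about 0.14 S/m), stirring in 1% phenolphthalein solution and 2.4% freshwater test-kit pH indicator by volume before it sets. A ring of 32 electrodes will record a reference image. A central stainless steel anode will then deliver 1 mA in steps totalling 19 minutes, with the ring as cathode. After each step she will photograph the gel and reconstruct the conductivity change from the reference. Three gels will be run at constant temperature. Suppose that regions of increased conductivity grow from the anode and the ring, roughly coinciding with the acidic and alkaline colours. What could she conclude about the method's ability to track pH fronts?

The signal begins with the charge passed. One milliampere for 19 minutes is 1.14 C, or about 12 micromoles of electrons. At the ring, this makes hydroxide and hydrogen, while sodium migrates in to balance the charge. At the anode, acid forms and chloride accumulates. Spread through a few millilitres, the products reach millimolar concentrations against 15 mM saline. Because protons and hydroxide are unusually mobile, local conductivity increases of tens of percent are reasonable.

Some of these ions are taken up by the indicators, whose changing charge could itself affect the image. However, the dyes and their solvents are already in the reference, so only their changes count. Assuming a typical 1% stock diluted a hundredfold, phenolphthalein is roughly 0.3 mM, and the test-kit dye is probably more dilute. Full ionisation would correspond to only a few percent of background conductivity. It also replaces fast hydroxide with slow dye anions, so the dye slightly damps the signal and delays the front. It cannot plausibly create the growing regions.

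Some anodic charge will also dissolve stainless steel in the chloride medium. At most, roughly 6 micromoles of divalent metal could enter the gel, where it would remain dissolved, hydrolyse to release acid, or precipitate. Metal ions and their accompanying chloride could supply a substantial part of the central signal. That prevents converting conductivity into proton concentration, but these products spread from the same source as the acid. To defeat approximate tracking, they would have to produce a clearly different boundary, which the photographs do not show.

She could therefore conclude that impedance tomography follows the approximate position and growth of the electrolytic pH fronts in this gel. It does so through the accompanying ionic changes, at limited spatial resolution. It does not give pH values or distinguish acid from alkali by itself, since both raise conductivity.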